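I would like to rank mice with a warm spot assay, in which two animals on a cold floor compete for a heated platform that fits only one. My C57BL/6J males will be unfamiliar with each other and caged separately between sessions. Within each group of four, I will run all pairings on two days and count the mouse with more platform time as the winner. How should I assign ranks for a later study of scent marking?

First see whether the order repeats, since luck alone can produce a two-day ranking. In tube tests, males like yours have unstable ranks across a week, and steadier ranks following resident-intruder encounters. The evidence is sparse, differs among labs and may not extend to warm spots, so check your own animals. Run all pairings twice daily for at least seven days, looking for ranks unchanged through at least four round robins. Otherwise, withhold ranks, try having each male host each groupmate in his cage, and retest. Take only passing groups forward to scent marking.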